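**Mapping tension on micropatterns**

A biochemist would naturally assume that every pigment in a purified photosystem is built into it. Yet loose pigment tags along in varying amounts and can mimic a mutation's effect. Only spectral differences that survive another gentle purification can be trusted.

A microbiologist might likewise take every bacterium on a flow chamber's floor for biofilm. Some have merely settled there, inflating attachment until a stronger flow clears them. Both count nearby material as part of the structure.

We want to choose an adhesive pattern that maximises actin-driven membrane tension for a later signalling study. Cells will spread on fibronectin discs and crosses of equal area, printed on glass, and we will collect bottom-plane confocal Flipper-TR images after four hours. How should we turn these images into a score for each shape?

Our samples differ in how much boundary they have, and boundaries admit signal from whatever lies alongside. The counterpart of loose pigment or settled bacteria is probably unattached membrane sloping up through the slice. Crosses have more outline, so a whole-footprint average could favour them for geometry alone. No wash removes this contribution.

Adhered membrane on glass reads about 0.25 ns shorter than free membrane, and the outer 1–2 µm reads high even with actin arrested. Protrusive tension is the roughly linear decay continuing over about 10 µm.

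1. For each shape, prepare untreated cells and cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632.
2. Bin lifetime by distance from the outline, reaching 10 µm where possible.
3. Subtract each shape's own arrested profile.
4. Score the remaining slope beyond the rim.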